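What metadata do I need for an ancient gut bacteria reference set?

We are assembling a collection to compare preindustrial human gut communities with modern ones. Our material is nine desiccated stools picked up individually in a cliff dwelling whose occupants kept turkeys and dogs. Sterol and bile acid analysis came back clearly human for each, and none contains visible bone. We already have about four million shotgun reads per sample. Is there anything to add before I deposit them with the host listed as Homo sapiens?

An ancient stool can carry a thoroughly human lipid signature while its host DNA is mostly dog. Absence of bone does not rule that out, so you could be depositing a canine gut community as a human reference. The frequency is unknown, but your existing reads let you check all nine.

Go back to the files from before host filtering. Deduplicate, drop anything under 24 bases, and run lowest common ancestor assignment against a broad database including human, dog, turkey and other livestock. Record dog and human counts, plus the dog share of their sum. Nobody has validated a pass mark, so compare with your blanks, floor sediment and well-attributed stools.

Verify that each host's reads are short, with C-to-T damage at their ends. Dog reads might also reflect a meal or later contamination. Your bacterial profiles can help, though selecting on those alone would be circular here.

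Enter Homo sapiens where authenticated DNA supports the lipids. Keep dog-dominated samples out of the human set, flagged as conflicting and possibly canine. With too little host DNA, enter "producer unconfirmed."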